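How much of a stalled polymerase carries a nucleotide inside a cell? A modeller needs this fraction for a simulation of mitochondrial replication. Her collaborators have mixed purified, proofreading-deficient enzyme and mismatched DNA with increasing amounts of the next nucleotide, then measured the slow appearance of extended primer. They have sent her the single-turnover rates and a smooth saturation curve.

Start with binding followed by closure. At nucleotide concentration N, the equilibrium ratio of bound to empty complex is

x = (N/Kground)(1 + kclose/kopen) = N/Kd.

Occupancy is therefore x/(1 + x). If slow chemistry proceeds at k0, the rate is k0x/(1 + x), whose midpoint is Kd. Additional equilibrated conformations preserve that equality.

Now let a second nucleotide bind weakly, with y = N/K2, and raise the chemical rate to k1:

rate = x(k0 + k1y)/(1 + x + xy).

Rates now climb after the active site fills. The curve can still look hyperbolic, with a midpoint up to roughly tenfold too high, so using it underestimates occupancy.

Hence x needs its own measurement. Titrate a functional, fingers-labelled enzyme on excess dideoxy-terminated DNA, starting far below the midpoint and correcting for dilution and inner-filter absorption. Check for dideoxy artifacts by stopped-flow with both primers, then fit fluorescence and product data globally. Calculate occupancy from the normal-primer Kd.

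The second site rests on fitting one system. Include it only if the simpler model fails, in which case occupancy becomes x(1 + y)/(1 + x + xy).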